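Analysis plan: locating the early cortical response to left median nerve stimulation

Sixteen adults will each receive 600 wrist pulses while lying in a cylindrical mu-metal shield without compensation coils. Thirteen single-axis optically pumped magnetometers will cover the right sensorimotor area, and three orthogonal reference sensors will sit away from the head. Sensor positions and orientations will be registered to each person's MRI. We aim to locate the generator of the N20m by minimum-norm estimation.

Interference from distant sources is nearly uniform across a small array, and in a passive shield much of it can survive reference regression. First-order homogeneous field correction (HFC) removes this uniform component, along with the part of the brain's field that resembles it. Sensor amplitudes may halve, but noise can fall further. We will therefore include HFC provisionally and judge it by signal-to-noise ratio (SNR), since amplitude reveals only its cost.

1. We will notch out mains frequencies, filter at 3–150 Hz and discard bad channels, whose noise HFC would spread.
2. We will regress the three references out of every scalp channel.
3. We will stack the unit orientations of the n remaining sensors into an n × 3 matrix N and multiply the data by M = I − N pinv(N). Second-order correction is excluded because it would cost eight dimensions.
4. We will replace the lead field L with ML, so that the model accounts for the attenuation.
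5. We will epoch, estimate covariances, and whiten and invert at rank n − 3.
6. We will repeat the analysis without HFC on identical channels and trials.

The deciding measure is SNR = |peak mean − baseline mean| / baseline standard deviation, calculated at sensor and source levels with a 3 ms window on the N20m and a baseline from −200 to −100 ms. HFC stays if SNR improves across participants and the maximum lies near the central sulcus. Odd trials will decide the pipeline, and even trials will supply the reported values.

Evidence for the benefit is limited, and HFC can hurt if interference is weak or nearly parallel sensors sample only one field lobe. We will therefore check that ‖Ml‖/‖l‖, for the hand area's lead field l, exceeds the fraction of baseline noise retained. Finally, we will map each cortical location's lead-field norm and distrust peaks where it is low, particularly at the array's edge.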